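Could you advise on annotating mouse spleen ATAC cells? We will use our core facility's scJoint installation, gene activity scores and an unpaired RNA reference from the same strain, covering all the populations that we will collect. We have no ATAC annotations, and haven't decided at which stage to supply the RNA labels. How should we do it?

Missing reference types are the common worry, but yours are covered.

The remaining choice is whether labels from one assay should guide a representation of both. Attaching that objective to a model built to align without it can backfire, probably by favouring boundaries that only the labelled assay follows. GLUE, for example, tends to lose ATAC accuracy with an added RNA classifier, and is better run unsupervised with nearest-neighbour labelling afterwards.

You, however, are using scJoint, which was designed around RNA supervision and shows no sign of that penalty. Without ATAC annotations, the sound choice is the method's own default. Supply the RNA labels at the start of training, leave the loss settings as they are, and use its standard label transfer.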